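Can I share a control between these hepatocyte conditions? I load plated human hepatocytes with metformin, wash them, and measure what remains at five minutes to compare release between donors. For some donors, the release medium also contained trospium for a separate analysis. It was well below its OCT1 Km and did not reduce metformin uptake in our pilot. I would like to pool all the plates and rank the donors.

Trospium is itself an OCT1 substrate, and only some of your donors met it during release. That could look like a donor difference, so hold off on pooling.

A transported compound can build up in cells and may block export from within. Low occupancy outside does not exclude this, and neither does your uptake pilot. Although outside substrate is usually expected to hasten release, it can roughly double the probe retained within two minutes. That figure has limited support, from overexpressing cells and a different pair. Expect less where OCT1 expression is low or other exit routes dominate, and your pair might show no effect or faster release.

Check within each donor. Load for 60 minutes, wash twice, and add medium with or without trospium. Measure cellular metformin at zero, 30 seconds, and 2, 5 and 10 minutes, and assay trospium in the same lysates. Divide treated by control retention at each time. Pool only if the ratios stay near one. Otherwise, rank the donors using trospium-free wells alone.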